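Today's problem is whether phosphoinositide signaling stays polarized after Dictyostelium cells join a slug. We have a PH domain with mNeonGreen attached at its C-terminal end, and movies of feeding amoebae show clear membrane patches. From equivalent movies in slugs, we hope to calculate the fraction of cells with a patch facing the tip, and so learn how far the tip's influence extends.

Ordinarily you would reuse the probe that worked in feeding cells, but here that could make lost fluorescence look like lost signaling. When its C-terminus is exposed, mNeonGreen can largely vanish during development. Build PH-Achilles, or use mNeonGreen-linker-PH if the domain accepts a tag in front. Reversal is only known to help Lifeact, and findings vary among laboratories, so test both orders against the Achilles fusion under matched conditions. Count patches only with a probe that localizes properly and keeps its brightness from feeding cells to whole slugs.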